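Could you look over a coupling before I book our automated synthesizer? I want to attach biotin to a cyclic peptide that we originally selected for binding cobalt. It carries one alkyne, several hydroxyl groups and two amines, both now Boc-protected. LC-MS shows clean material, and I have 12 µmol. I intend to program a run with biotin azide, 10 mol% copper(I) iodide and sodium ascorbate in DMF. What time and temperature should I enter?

Change the reagents first by adding 2,2′-bipyridine. A peptide that binds cobalt may also bind copper, and Boc leaves its hydroxyls and amides exposed. With ten peptides per copper, you could lose the catalyst and recover only starting material.

Run a small portion under argon, with peptide at about 8 mM in DMF and two equivalents of azide. As a starting guess, premix 0.2 equivalents each of copper iodide and bipyridine, and add them with 0.4 equivalents of ascorbate. Sample after two hours at room temperature, and go to 60°C if conversion is slow. Before purifying, confirm that the alkyne is disappearing and the new peak has the combined mass of both partners.

Purify on C18, using 10–90% acetonitrile in water with 0.1% TFA. Deprotect in concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

Experience differs between laboratories, and copper trapping is only the likely explanation. Check it by coupling your azide to a simple alkyne without ligand, with and without peptide. Inhibition by the peptide suggests trapping, while two failures suggest bad reagents or oxygen.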